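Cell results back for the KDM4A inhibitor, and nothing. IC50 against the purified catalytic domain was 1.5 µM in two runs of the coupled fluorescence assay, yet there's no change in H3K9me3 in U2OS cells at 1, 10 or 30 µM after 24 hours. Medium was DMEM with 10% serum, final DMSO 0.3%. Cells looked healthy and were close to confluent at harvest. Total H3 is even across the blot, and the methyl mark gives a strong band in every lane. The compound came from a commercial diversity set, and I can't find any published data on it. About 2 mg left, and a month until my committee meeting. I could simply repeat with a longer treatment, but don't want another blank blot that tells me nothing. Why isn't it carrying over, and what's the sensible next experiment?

My best bet is that the compound is weaker than it looks, or an assay artefact. I'd spend a few days checking that before repeating the blot, which should take well under half your material.

Assuming your assay uses formaldehyde dehydrogenase, run it with formaldehyde and compound but no KDM4A. A lower signal means you're inhibiting the coupling enzyme or quenching NADH fluorescence. Then repeat the IC50 with 0.01% Triton X-100 and, separately, fivefold more iron, to catch aggregation and chelation. Check identity and purity by LC-MS, and confirm inhibition by peptide MALDI if you can. If it's a thiol or thione, also retest fresh powder, since DMSO stocks can form disulfides that might attack KDM4A's structural zinc site but be reduced in cells.

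If the hit is real, competition with cellular 2-oxoglutarate is the next suspect. Measure the IC50 at your usual concentration and at 1 mM. A large shift could leave even 30 µM ineffective, and calls for a better analogue. Poor permeability or serum binding would widen the gap, so try 2% serum, and consider an ester prodrug if it's a carboxylic acid.

Your blot could also miss real inhibition. Bulk H3K9me3 changes slowly, other KDM4 enzymes compensate, and strong bands may be saturated. Run a dilution series of your existing extracts to find the linear range.

If the compound survives, transfect subconfluent U2OS with tagged KDM4A, treat for 24 hours starting about four hours after transfection, and stain for the tag and H3K9me3. Overexpression strips the mark, so rescue is easy to see. Include DMSO, a catalytically dead mutant and a known inhibitor such as QC6352. Without constructs, treat sparse cells for 72 hours, refreshing daily, with the same reference inhibitor. If that works and yours doesn't, the negative is meaningful.

Order the control and more compound now. If the hit fails the biochemical checks, drop it and put your next best hits through them, which still gives your committee a clear conclusion and a plan.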